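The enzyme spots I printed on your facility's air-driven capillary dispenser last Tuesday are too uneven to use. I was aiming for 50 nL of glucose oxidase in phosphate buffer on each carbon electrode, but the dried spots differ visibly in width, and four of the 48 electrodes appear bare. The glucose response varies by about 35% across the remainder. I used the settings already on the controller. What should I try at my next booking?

My best bet is that the inherited settings didn't suit your tip, so drops clung to it and transferred unevenly. Filter the enzyme, fit a clean capillary, and try these in order:

- Calibrate by dispensing into oil, where 50 nL is about 0.46 mm across. Adjust pulse time until ten drops agree.
- Keep the tip height constant and touch each drop onto the carbon.
- Prevent tip drying by raising the humidity and firing waste shots after pauses.
- If drops agree in oil but spread unevenly, suspect the carbon's wetting. Try 0.01% Triton X-100, recalibrate, and check activity.

Print a few spare electrodes first, watching each drop land. If responses still vary, compare uncoated electrodes in ferricyanide. Should those agree, fall back on pipetting 0.5 µL of tenfold diluted enzyme, if it fits.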